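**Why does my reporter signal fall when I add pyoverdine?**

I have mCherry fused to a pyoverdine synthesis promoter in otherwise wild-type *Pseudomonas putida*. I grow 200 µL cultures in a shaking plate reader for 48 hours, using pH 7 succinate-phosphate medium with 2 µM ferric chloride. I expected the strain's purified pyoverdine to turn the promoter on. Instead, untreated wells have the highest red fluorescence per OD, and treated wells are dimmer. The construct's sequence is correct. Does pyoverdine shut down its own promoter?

You can't tell yet, because your untreated wells are already induced. Ferric chloride supplies iron poorly in neutral phosphate, so the cells turn on pyoverdine synthesis. Your addition delivers iron and eases that response, which can hide any stimulation. A reporter is as vulnerable to this as a pigment assay.

**Use fresh 2 µM ferrous sulfate, and add it after the pyoverdine.** Although Fe(II) oxidizes, this can keep synthesis repressed over two aerated days without a synthetic chelator.

1. Prepare iron-free succinate-phosphate medium (4 g/L succinic acid, pH 7) in acid-washed glassware.
2. Load replicate wells with medium and pyoverdine for final doses of 0, 1, 2.5 and 10 µM. The pigment can then bind incoming iron before it precipitates.
3. At the last moment, dissolve FeSO₄·7H₂O at 27.8 mg per 100 mL and filter at 0.2 µm. Dilute it 25-fold in sterile water and immediately add 10 µL per final 200 µL.
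4. Include a matching ferric series, cell-free blanks, and wells with just 1 µM ferrous sulfate.
5. Inoculate lightly and shake for two days at room temperature, limiting evaporation.
6. Compare blank-corrected mCherry/OD₆₀₀ with the zero-dose wells for the same salt.
7. Confirm actual production in pooled supernatants. Net pyoverdine in µM is A₄₀₀/(0.019 × path length in cm), minus the dose.

The evidence covers just one strain and medium, and plates may behave differently. Check that untreated ferrous wells grow while staying dim and nearly pigment-free. If they don't, titrate to the least iron that achieves this. Dim wells do not show that the iron stayed ferrous.

If pyoverdine induces, treated wells should exceed the ferrous control even while falling below the ferric one. The 1 µM dose is especially useful because it binds only half the iron. If the remaining amount represses by itself, a rise there argues against simple iron withholding.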